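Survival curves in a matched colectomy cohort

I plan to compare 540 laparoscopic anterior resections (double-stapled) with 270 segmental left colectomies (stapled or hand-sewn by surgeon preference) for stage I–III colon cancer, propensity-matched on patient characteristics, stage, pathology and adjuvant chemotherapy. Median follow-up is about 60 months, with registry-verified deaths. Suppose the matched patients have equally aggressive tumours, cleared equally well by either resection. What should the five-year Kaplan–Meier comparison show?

If the tumours are equally aggressive and equally well cleared, cancer deaths should occur at about the same rate, and matching on patient characteristics should make other deaths similar too. So I need some other route by which the curves could separate.

The joining method is a candidate, since it is unmatched and only the segmental group includes hand-sewn anastomoses. It would act mainly through leaks, which occur in roughly 3–6% of cases with either technique. Suppose, generously, that hand-sewing added three percentage points and was used in half the segmental operations. That would mean about four extra leaks among 270 patients. If one in four caused an additional death within five years, I would get one extra death, or about 0.4 percentage points of survival.

Against that, I'll set the sampling noise. At roughly 85% survival, I expect about 80 and 40 deaths with complete follow-up, giving a standard error for the difference of about 2.7 points. The joining method would need an effect more than ten times my estimate to produce a significant gap, so I can dismiss it.

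Does follow-up run out too soon? With a median of 60 months, around half the patients are still observed at five years, enough for a stable estimate with somewhat wider intervals.

I expect closely overlapping curves, with five-year overall survival of roughly 80–90% in both groups depending on age and stage, a hazard ratio near one and a non-significant log-rank test. The difference should carry an uncertainty of about six points either way.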